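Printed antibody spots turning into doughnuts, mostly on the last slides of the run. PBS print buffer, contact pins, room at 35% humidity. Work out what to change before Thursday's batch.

My best bet is evaporation, since 35% is dry for plain PBS and the source wells concentrate as the run goes on. For Thursday, I'll make these changes:

- I'll raise the chamber humidity to 55 to 65%, avoiding condensation.
- I'll add about 5% glycerol to slow drying, or trehalose if glycerol hinders binding to these slides.
- I'll keep the source plate cool and covered, using fresh aliquots halfway through.
- I'll leave printed slides humid for an hour before drying.

Beforehand, I'll do a full-length dummy run, also trying 0.005% Tween 20 to even out the spots. If late rings persist, recovery after re-dipping means the pins are running dry, while recovery only after cleaning means deposits. If the same slide positions fail in reverse order, I'll check pin contact height. My fallback is two shorter runs.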